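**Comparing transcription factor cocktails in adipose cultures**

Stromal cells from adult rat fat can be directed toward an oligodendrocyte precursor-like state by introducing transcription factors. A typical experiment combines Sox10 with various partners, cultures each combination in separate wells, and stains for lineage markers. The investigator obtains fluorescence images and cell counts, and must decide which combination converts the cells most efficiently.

The staining in these images has three sources: the starting cells, the direct effects of Sox10, and conversion itself. Untreated cells already express O1, CNPase, NG2 and some MBP and MOG. Sox10 alone adds O4 and proliferation, but leaves cells flat and vacuolated. Counting O4 therefore overrates incomplete cocktails, possibly even when branching is required. Myelin-associated glycoprotein (MAG) discriminates better because it is absent at the start, rare with Sox10 alone, and appears unusually early during conversion.

1. Include vector-only and Sox10-only wells in the screening medium. Reject any ranking marker widely expressed in either.
2. Maintain transgene expression in serum-free medium with EGF, bFGF and PDGF-AA.
3. Fix parallel plates at about four and six weeks in 4% paraformaldehyde for ten minutes. Shapes change within days, but the first converted cells take three to four weeks.
4. Stain MAG and nuclei, permeabilizing if the antibody requires it. Stain O4 in unpermeabilized sibling wells as supporting evidence.
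5. Set the MAG threshold from vector-only wells. Image whole wells, since early colonies are sparse.
6. Count a cell as converted only if it is MAG-positive with a small soma and branched processes.
7. Rank by 100 × converted cells / intact nuclei, compared with Sox10 alone. Report colony counts and the Sox10-positive fraction too, because percentages also reflect selective growth.

Check leading cocktails for endogenous Olig2 with untranslated-region primers, for connexins 29 and 47, and for ensheathment of multiple axons in neuronal coculture. Schwann cells also express MAG, so test myelin protein zero and periaxin. Switch the transgenes off for two weeks to assess stability.

The evidence comes from one laboratory, the size of the O4 overcount is unknown, and compact myelin has not been consistently shown. For other species or starting cells, use the same controls to establish markers and timing afresh.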